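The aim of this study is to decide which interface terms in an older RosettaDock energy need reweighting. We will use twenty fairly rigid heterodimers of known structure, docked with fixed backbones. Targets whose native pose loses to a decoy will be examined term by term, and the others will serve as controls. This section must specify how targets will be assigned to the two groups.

The usual assignment compares the relaxed native with random-start decoys, but these can almost entirely miss deeper non-native funnels. Real scoring failures would then enter our control group, hiding the errors we want to correct.

We will therefore generate competitors with the full, unmodified ReplicaDock protocol before assigning any control. Its roughly 36,000 retained poses per target will receive the same refinement as 1,000 native starts, built by superimposing unbound monomers on the complex. If resources require it, we will substitute the top 36,000 of 54,000 ZDOCK poses, accepting slightly fewer distinct funnels. We will compare the sets on plots of interface energy against interface RMSD.

A target will count as a failure if a populated, clearly deeper wrong funnel persists with bound backbones and equal refinement effort. Controls will require the native to remain lowest with unbound backbones, and independent trajectories sharing a cap setting to occupy the same regions. Their status will be provisional, as either search can overlook basins. All other targets will be labelled inconclusive and excluded from the term analysis.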